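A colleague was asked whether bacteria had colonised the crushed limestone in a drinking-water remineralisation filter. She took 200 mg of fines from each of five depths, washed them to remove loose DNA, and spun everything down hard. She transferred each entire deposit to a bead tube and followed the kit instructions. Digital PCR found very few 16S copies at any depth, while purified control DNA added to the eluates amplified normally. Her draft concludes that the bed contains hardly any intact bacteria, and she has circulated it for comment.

**Review**

The conclusion needs a measure of extraction recovery. Her control shows that the PCR works, but it was added after any loss had occurred. My main concern is that limestone was present during lysis. Mineral solids can forfeit more DNA than their adherent bacteria contribute, even at the recommended load. Adsorption and shielding are plausible, unproven explanations. In an unfavourable material, almost none of the DNA reaches the eluate.

Removing solids is not always beneficial. Compost, soil and sludge may yield more with them, and findings vary from lab to lab. She should test her limestone as follows.

1. Dose replicate 200 mg portions with distinguishable gram-negative cells, gram-positive cells and free DNA, at roughly 10^7 copies each. Allow 15 minutes of contact.
2. Add 50 mg of acid-washed polyvinylpolypyrrolidone and 800 µL of 0.12 M sodium phosphate at pH 8. Agitate gently for two 5-minute periods separated by chilling.
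3. Centrifuge for 10 minutes at 500×g and 4 °C. Collect the liquid, repeat with two 400 µL washes, and keep the fines.
4. Centrifuge the pooled liquid for 30 minutes at 10,000×g and 4 °C. Purify the supernatant's extracellular DNA without lysis.
5. Using the same buffers throughout, bead-beat cell pellets alone, fines alone, and pellets reunited with fines.
6. Assay a unique single-copy marker for every spike in both DNA fractions, which also exposes crossover. Include dilutions to detect inhibition.
7. Calculate percent recovery as 100 times copies per µL of eluate times elution volume, divided by copies added.

The deciding comparison is the pellet against the reunited sample. If returning the fines lowers recovery, she should leave them out or process them in their own tube. Established biofilm probably releases cells less readily than a fresh spike, so native 16S yields and community profiles should also inform her choice before she repeats the depth series.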